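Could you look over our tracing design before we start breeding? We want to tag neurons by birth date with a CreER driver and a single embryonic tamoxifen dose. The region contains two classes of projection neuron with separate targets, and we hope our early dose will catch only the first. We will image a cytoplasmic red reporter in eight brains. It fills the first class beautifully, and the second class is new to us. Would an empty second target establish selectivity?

An axon appears in your images only when the driver has tagged the neuron, the reporter is expressed there, and enough signal reaches the axon to be detected. An empty target can reflect failure at any of those stages, equally in all eight brains. Olfactory mitral cell axons nearly vanish with TRE-tdTomato-sypGFP, which may be silenced in those cells. I would not assume your line shares that fault, but I would test it as follows.

Find a day when the second class is heavily tagged, for instance by counting cells across induction days with Tau-mGFP-nLacZ. Induce your red reporter on that day and inspect the second target. You need to see well-filled axons there, as visible cell bodies will not validate a projection map.

If the axons are clear, an empty target after the early dose supports selectivity. If they are weak, repeat the early induction with a reporter that displays them, changing nothing else, and interpret the two maps jointly. Add the control litter now, and leave "selective" out of the draft until you have examined it.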